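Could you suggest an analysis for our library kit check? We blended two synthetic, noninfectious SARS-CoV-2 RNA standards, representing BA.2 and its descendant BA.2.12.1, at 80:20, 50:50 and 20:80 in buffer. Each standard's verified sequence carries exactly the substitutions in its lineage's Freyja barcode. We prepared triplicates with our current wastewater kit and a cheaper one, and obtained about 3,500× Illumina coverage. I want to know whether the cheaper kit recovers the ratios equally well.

Standard Freyja will do this job. With a parent and descendant in sewage, I would worry that the circulating genomes had gained mutations absent from their barcodes, including some shared with the other lineage. That can move abundance between them at any depth, and it is the reason to fit haplotypes from a full tree before adding up lineages. Your tubes contain just two sequences, and both match their barcodes, so that source of bias is absent.

1. Trim primers and call variants with identical settings for both kits.
2. Confirm that every library covers the sites separating BA.2 from BA.2.12.1.
3. Run Freyja's demixing step using the barcode version against which the standards were verified.
4. Subtract the intended BA.2.12.1 fraction from each estimate, and compare the kits' average errors and replicate spread at each ratio.

Decide beforehand how much error you can accept. If both kits miss in the same direction, check the stock concentrations and pipetting. If only one misses, look at its amplification of the distinguishing sites.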